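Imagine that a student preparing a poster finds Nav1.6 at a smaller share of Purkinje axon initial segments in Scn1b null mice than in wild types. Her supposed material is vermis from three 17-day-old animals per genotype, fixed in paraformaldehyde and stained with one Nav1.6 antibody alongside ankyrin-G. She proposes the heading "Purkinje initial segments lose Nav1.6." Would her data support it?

1. All her negatives come from one antibody in paraformaldehyde tissue. What does that leave unsettled?

It leaves unsettled whether the channel is gone. Glyoxal and a suitable antibody label nearly all such segments in both genotypes. If masking or a weak antibody is responsible, her deficit is technical. If null segments hold less Nav1.6, her stain may be turning a reduction into apparent absence.

2. How can she investigate?

She should add at least three glyoxal-fixed mice per genotype and test both her antibody and another under each fixative, trying the new pairing first. Fraction and unsaturated intensity should be scored blind for each mouse. Should ankyrin-G prove too crowded, she can use Kv1.2-positive pinceaux across all conditions, provided both genotypes have them.

3. What should she write if the fractions even out but nulls remain dimmer?

She cannot call the cells normal, since null Purkinje cells have reduced transient and resurgent sodium currents even when nearly all stain. She should change the heading to "Nav1.6 signal is reduced at Purkinje initial segments."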